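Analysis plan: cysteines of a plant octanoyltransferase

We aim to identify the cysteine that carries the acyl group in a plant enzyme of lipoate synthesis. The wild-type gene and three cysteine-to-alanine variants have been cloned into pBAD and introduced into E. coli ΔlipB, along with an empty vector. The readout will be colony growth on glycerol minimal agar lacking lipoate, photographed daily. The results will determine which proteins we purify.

The primary comparison will use plates without arabinose, provided the wild type grows well and the vector does not. Lipoate demand is tiny, so induction could let a nearly inactive variant pass. If the wild type requires arabinose, we will use the minimum effective dose. Parallel plates with 0.02% arabinose will reveal residual activity, and lipoate-supplemented plates will confirm viability. Growth only upon induction, or only with lipoate, will count as consistent with nucleophile loss. If every variant grows uninduced, we will reduce expression further. Because rescue is uncertain for this enzyme, purified candidates will undergo folding checks and activity measurements at several concentrations.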